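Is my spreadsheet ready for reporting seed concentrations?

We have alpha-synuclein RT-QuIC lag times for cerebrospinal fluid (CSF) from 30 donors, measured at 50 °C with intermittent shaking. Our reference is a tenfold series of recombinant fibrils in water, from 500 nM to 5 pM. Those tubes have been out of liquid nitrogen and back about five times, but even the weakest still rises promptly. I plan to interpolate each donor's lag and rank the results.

Straight interpolation could underestimate the concentrations and put the donors in the wrong order. Water-diluted fibrils can gain seeding activity from one freeze-thaw cycle and gain more from five, especially in the weakest tubes. Fibrils in CSF show no evident gain. Against accelerated standards, your samples look slow and therefore low in seeds.

Here is how to rebuild the calibration.

1. Divide concentrated stock into single-use aliquots. Dilute freshly for each plate, keeping separate records of freezes before and after dilution.
2. Make the working standards in seed-negative CSF.
3. Add an equal fibril dose to negative CSF from several donors, with water or buffer alongside. CSF speeds some laboratories' assays and inhibits others. Donors can also differ by hours at the same dose, enough to scramble a ranking, so extend the run.
4. To assess your old handling, put full series in water and CSF through zero, one and five cycles. Run them together in replicate wells, in three independent experiments. Unseeded controls must stay flat. The seeds' own thioflavin T signal is no substitute, since it can drop while potency rises.
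5. With identities hidden, take lag as the final reading before fluorescence departs from baseline. Fit lag = a − b × log10(concentration) where the plot is straight.
6. Calculate apparent/true concentration = 10^(−Δt/b), where Δt is sample lag minus standard lag at equal dose. If b were 4 hours and the standards ran 4 hours early, you would report a tenth of the true amount. Compare slopes too, because one offset cannot fix a shift that varies with dose.
7. Rerun the donors against the fresh CSF curve and report approximate quantities. Record red cell counts, as even invisible blood can add hours.

The freezing evidence is narrow, so don't assume it covers patient-derived seeds, other fibril preparations, slow freezing or long storage.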